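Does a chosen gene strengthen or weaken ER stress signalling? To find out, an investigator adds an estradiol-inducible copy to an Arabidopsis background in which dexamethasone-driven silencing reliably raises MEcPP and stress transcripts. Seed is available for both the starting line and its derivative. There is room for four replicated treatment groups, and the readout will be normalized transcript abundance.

Each abundance arises as a stressed level multiplied by whatever else acts on the transcript. Adding estradiol to the derivative introduces two multipliers, g from the induced gene and c from the chemical itself. Its estradiol-to-vehicle ratio under dexamethasone is thus R = g × c.

Reading R as g requires c = 1. Yet estradiol can suppress MEcPP-triggered BiP3 and spliced bZIP60 without an inducible transgene, while silencing and metabolite checks look normal. If c were one half, an inactive gene would seem protective, and one that doubled the response would seem inactive.

The starting line lacks the construct, so its ratio under dexamethasone is P = c. It follows that g = R/P.

Spend the four groups accordingly, postponing unstressed baselines. Give both lines dexamethasone with either estradiol or vehicle, simultaneously and after germination. Calculate ratios from geometric means. In a two-way ANOVA of log2 abundance, the line × estradiol interaction estimates log2 g, which you should report with its confidence interval. Little is known about c or its dose dependence, so measure P under your own conditions.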